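The nicotine peak slips later and shrinks as one heated-tobacco stick follows another through the same tubing and filter. Condensate probably takes up nicotine and lets it go slowly. I note that a stick's reading thus depends on its place in the queue.

My other reading concerns membranes used to isolate RNA crosslinked to protein. Some also keep RNA that was never crosslinked, nobody knows why, and it gets counted as bound. I can't claim one mechanism for both, but each apparatus holds something that was expected to pass. Now for next week's job.

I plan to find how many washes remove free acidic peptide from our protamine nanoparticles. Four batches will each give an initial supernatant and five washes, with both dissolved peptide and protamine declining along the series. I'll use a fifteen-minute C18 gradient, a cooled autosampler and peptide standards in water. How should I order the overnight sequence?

Very unequal samples will be sharing one path. Whatever clings there is subtracted from its own run and may be credited to another. My column and tubing match the tobacco lines, and stray peptide in a late wash would be miscounted like the uncrosslinked RNA. Randomising could put a clean wash behind the top standard, while collection order could give a false tail. I might then prescribe needless washes. Losses from the standards would push the estimates higher still.

Ordering alone won't solve this. The particular fact I need is that acidic peptide can carry over most when protamine is low or absent, even with a harsher gradient. So once the particles are out, every wash, supernatant and standard gets 10 µL of 1.5 mg/mL protamine per 190 µL. That adds 75 µg/mL, which is only a starting value. I'll check clarity and separation, then look for peptide in a protamine-only blank after the top standard, raising the spike if necessary. When that blank is essentially clean, I'll queue the samples with spiked standards at both ends.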